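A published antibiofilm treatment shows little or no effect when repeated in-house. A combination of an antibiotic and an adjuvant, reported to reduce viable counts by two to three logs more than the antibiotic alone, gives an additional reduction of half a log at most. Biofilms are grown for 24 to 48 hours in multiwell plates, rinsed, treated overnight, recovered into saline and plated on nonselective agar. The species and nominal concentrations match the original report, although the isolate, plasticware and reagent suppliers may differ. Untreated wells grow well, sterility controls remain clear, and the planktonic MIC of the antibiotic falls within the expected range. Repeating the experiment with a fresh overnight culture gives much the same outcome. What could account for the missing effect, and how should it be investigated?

The likeliest explanation is the isolate. Adjuvants often depend on a particular matrix component or metabolic state, which varies within a species and is not reflected in the antibiotic MIC. The fix is to obtain the published strain.

Next is inactive or unavailable adjuvant. Prepare a fresh stock, check salt form, solubility and activity units, and confirm that it works in an independent assay. Third, the biofilm conditions may differ, so match the original medium, plate surface, biofilm age and especially the treatment medium, since pH, cations and nutrients can abolish potentiation.

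Check the existing counts first. If the antibiotic alone already approaches the detection limit, another two logs cannot be seen. Otherwise, run both isolates side by side with old and fresh adjuvant under the published conditions, including vehicle, each agent alone and the combination in triplicate. An effect confined to one isolate or stock identifies the cause, while success throughout implicates the earlier conditions. Sonicate consistently and count the supernatant too, since detachment can look like killing. Wash before plating, because drug carryover can exaggerate it.

If the adjuvant degrades matrix, especially in staphylococci, it may mask some killing by splitting clumps that would each have given one colony. Look for higher counts with adjuvant alone than with vehicle, and examine the suspensions you plate under a microscope. If clumping differs between arms, disperse them all until they match and recount.

If the effect is still missing, test a concentration grid from one quarter to four times the published doses on 24 and 48 hour biofilms, and request the authors' detailed protocol. A persistent half log across three independent runs is a reportable limit on the original finding.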